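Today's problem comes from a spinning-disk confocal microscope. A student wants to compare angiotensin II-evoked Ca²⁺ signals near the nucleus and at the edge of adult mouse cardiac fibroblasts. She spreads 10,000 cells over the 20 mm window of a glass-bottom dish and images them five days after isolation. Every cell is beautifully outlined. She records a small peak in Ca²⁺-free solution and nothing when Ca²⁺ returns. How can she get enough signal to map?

Most of you would turn up the laser. But more light cannot recover a response the cells have lost. She has about 30 cells/mm², and fibroblasts that sparse on glass become myofibroblast-like within about five days. They express α-smooth muscle actin (α-SMA), release less Ca²⁺, and can show no measurable entry.

Even for subcellular imaging, she should keep local density above about 300 cells/mm². The same cells will do, provided she wets less glass.

She pre-plates the non-myocyte fraction for 24 hours, trypsinizes, and places 10,000 cells in 10 µL on the dry window, keeping the drop within 6 mm across. After one to two hours in a humidified incubator, she gently adds 2 mL of medium. At least a day before imaging, she replaces serum with 0.01% bovine serum albumin. Then she draws small regions within individual cells inside the patch.

That density target rests on limited evidence, so she should count nuclei, stain a spare dish for α-SMA, and confirm entry in controls before mapping anything.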